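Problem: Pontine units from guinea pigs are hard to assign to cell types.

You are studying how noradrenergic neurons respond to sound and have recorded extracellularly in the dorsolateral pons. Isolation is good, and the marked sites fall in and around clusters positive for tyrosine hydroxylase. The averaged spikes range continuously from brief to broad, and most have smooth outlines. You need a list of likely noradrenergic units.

Cause: Ordinary biphasic spikes vary in duration because all their phases lengthen together. Noradrenergic-type spikes have a similar first phase followed by a disproportionately late trough, and they often lack a notch. Both kinds can end up equally broad, so width blends them.

Remedy: Compare the phases within each spike.

1. Apply the same 0.3–3 kHz filter throughout, and display main peaks upward.
2. Starting at a consistently defined onset, measure D2 to the zero crossing after the peak and D3 to the next trough.
3. Compute D3/D2. Expect about 1.5 for ordinary spikes, however broad, and shortlist units above about 1.7.
4. Keep shortlisted units as putative noradrenergic if their sites lie among immunopositive cells, since other neurons can share this shape.

Verification: The threshold has only modest support, and that comes from rats. Inspect your own ratio histogram without looking at the sound responses, and shift the threshold into its gap. If the ratios are also continuous, do not impose two classes. Use juxtacellular labeling when identity must be certain.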